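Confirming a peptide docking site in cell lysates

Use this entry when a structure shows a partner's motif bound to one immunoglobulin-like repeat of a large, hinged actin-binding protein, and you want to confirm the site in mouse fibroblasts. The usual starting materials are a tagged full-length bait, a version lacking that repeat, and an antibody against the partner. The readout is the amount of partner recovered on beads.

1. Check whether the repeat adjoins a contact that holds the protein closed. If so, and masked repeats could also bind, deletion or destabilisation may raise recovery above wild-type. Below saturation, recovery roughly reflects accessible fraction divided by dissociation constant, added over all sites, so exposure can outweigh removal.

2. Delete the partner's motif for your negative control. This should stop binding at every repeat, including any gained binding, without altering the bait.

3. Screen single repeats with AlphaFold Multimer to find alternative sites. Require low interchain predicted aligned error, agreement among five models and separation of known positive and negative controls.

4. Test the known site, candidates and a predicted non-binder as short fragments, because these escape full-length masking. Omit dimerisation domains, which can recruit endogenous protein.

5. Compare full-length baits at least three times, normalised to capture. Include tag alone, because wild-type may barely exceed it.

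6. Read a gain plus separate positive fragments as additional sites. Evidence for opening is only indirect, so test an independent activating mutation with and without the deletion.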